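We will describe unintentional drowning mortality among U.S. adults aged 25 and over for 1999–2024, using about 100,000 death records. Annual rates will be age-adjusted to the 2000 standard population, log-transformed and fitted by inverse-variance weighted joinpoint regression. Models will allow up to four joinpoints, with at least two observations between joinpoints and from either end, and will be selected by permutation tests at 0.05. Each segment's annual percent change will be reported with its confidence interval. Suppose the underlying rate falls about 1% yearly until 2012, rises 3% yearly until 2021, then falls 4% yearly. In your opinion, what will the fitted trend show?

About 100,000 deaths over 26 years gives roughly 3,800 annually, so each rate has a sampling error near 1.6%. Against that, the assumed trend falls about 12% by 2012, rises about 30% by 2021, and falls about 12% by 2024. All three movements are much larger than the noise.

A cap on joinpoints could hide real changes if the trend had more turns than the model allows. Here there are two turns and room for four, so the cap imposes no constraint.

The short final segment deserves a closer look. Three observations follow 2021, which satisfies the requirement of two from the end. By 2024, the rate lies about 19% below where the continued rise would have taken it, a gap of more than ten times the annual sampling error. The permutation tests should detect this readily, even with moderate extra variation between years.

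The fit should therefore show two joinpoints, at or within about a year of 2012 and 2021, with annual percent changes near −1%, +3% and −4%. The last segment will have the widest confidence interval, roughly one to two percentage points either way, but will probably still show a significant decline.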